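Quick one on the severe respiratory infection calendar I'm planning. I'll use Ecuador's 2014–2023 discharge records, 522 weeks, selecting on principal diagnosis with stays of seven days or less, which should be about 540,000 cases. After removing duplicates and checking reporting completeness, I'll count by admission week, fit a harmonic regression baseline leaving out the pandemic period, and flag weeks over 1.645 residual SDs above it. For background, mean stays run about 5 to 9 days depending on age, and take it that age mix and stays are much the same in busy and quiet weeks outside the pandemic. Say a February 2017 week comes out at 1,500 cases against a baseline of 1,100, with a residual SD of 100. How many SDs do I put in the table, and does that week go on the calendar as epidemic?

The weekly count responds to the number of respiratory admissions and to the fraction discharged within seven days. With mean stays of 5 to 9 days, the cutoff removes a substantial share of patients, especially in the older or sicker groups, so it could conceivably hide an epidemic or create an apparent one.

To do either, the retained fraction would have to change between weeks. Here, age mix and stays are much the same in busy and quiet weeks outside the pandemic, so the filter reduces the count, the baseline and the excess in about the same proportion. The residual SD comes from the same filtered series and shrinks nearly in step. Smaller counts carry somewhat more relative sampling noise, but Poisson noise at 1,100 cases is only about 33, against a residual SD of 100. The loss of sensitivity is therefore slight and could affect only borderline weeks.

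If there were no excess admissions, this week would be expected near 1,100, usually within about 200 either way. Reaching 1,500 through the filter alone would require the retained fraction to rise by 36%, for example from 65% to nearly 89%, which contradicts the stated stability of stays. A reporting artefact could also raise the count, but duplicates and completeness are being checked, and counting by admission week avoids bunching of discharges. The baseline is also consistent with the overall average of about 1,030 cases per week.

The table entry is (1,500 − 1,100) / 100 = 4.0 SDs above baseline. The threshold is 1,100 + 1.645 × 100, or about 1,265 cases, so the February 2017 week goes on the calendar as epidemic. Its excess of 400 cases should be labelled as referring to admissions lasting seven days or less.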